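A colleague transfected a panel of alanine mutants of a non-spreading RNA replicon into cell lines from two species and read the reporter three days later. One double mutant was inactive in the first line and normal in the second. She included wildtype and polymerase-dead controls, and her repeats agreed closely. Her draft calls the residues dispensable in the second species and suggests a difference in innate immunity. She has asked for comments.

The draft assumes that the RNA producing the signal is still mutant, and none of the controls tests this. Viral polymerases make frequent errors, and a restored wildtype genome can dominate within two or three days in one host while failing to emerge in another. The dead polymerase cannot reveal this, and the same selection can recur in every repeat.

The essential addition is sequence from the permissive line. She should collect RNA from 4 through 72 hours, remove template DNA, and sequence RT-PCR products spanning the mutations, alongside the input transcript. She needs a control without reverse transcriptase, and RNA levels well above the dead control so that leftover input does not mask the replicating population.

Consensus calls conceal mixtures, so she should open the traces and calculate wildtype peak height over total peak height at every substituted base. An increase should be scored as reversion, pending a repeat from a newly isolated, verified clone to address contamination.

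How often takeover happens is not known, so her interpretation could survive. It requires stable sequence across the whole replicon and early kinetics like wildtype. The immunity paragraph should wait until then.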